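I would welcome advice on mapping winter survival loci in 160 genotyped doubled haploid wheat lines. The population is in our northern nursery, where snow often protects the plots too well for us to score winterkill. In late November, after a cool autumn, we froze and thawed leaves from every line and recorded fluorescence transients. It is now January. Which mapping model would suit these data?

Fluorescence from freeze-thawed wheat leaves reflects plant survival best after weeks of natural frost. Your November values could therefore map loci with little bearing on survival, whatever model you choose.

First, screen those data. Export line means for TRo/CS, ETo/CS, RC/CSo and RC/CSm, which describe trapping, electron transport and reaction-center density. Each should correlate negatively with dissipation, DIo/CS. Positive or mixed signs point to insufficient acclimation.

Plan on resampling in February either way, after prolonged frost and before growth restarts. Bag about ten uninjured leaves per line with ice. Take them from 0 to −18 °C in darkness at 1.5 °C per hour, hold four hours, and rewarm at that rate to 2 °C. Measure after 30 minutes of dark adaptation at room temperature, and repeat the screen.

If it passes, run ordinary interval mapping on each of the four indicators, without averaging in November. Treat alleles that raise them as candidates for hardiness. Because the screen is provisional, test lines with contrasting alleles for whole-plant regrowth after freezing.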